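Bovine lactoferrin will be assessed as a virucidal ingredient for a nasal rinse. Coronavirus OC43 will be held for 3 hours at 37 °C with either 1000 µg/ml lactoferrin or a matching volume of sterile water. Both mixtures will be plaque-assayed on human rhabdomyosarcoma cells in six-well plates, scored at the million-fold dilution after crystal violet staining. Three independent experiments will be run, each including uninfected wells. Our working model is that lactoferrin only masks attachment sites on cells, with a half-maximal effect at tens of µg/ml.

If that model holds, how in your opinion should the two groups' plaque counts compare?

A protein that only masks sites on cells has nothing to act on during the cell-free incubation, so the first question is how much reaches the monolayer. A million-fold dilution reduces 1000 µg/ml to 1 ng/ml, at least ten thousand times below the half-maximal concentration. Carryover could mimic virus killing at the first dilution or two, but not at the one being scored.

Lactoferrin could also have physical effects in the tube. It can coat plastic and reduce adsorption of virions, raising the count relative to water, or, being cationic, clump them and lower it. The coating effect matters mainly for dilute, purified virus, whereas a culture stock countable at this dilution normally contains enough protein to coat both tubes. Clumping would require substantial binding to virions that survives serial dilution, which lies outside the stated model.

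The water lowers the salt concentration, and three hours at 37 °C will probably cost some infectivity. Provided the lactoferrin is also dissolved in water, as the control implies, both mixtures experience these equally, so the ratio is unchanged. The diluent, overlay and crystal violet are also shared, and the trace of lactoferrin remaining is far too small to affect plaque growth or staining.

If the model holds, the two groups should therefore give essentially the same plaque counts, with a treated-to-control ratio near one and a log reduction near zero. Uninfected wells should have no plaques. This would indicate no lasting virucidal action under these conditions, while remaining fully compatible with lactoferrin blocking infection when present on cells at an effective concentration.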